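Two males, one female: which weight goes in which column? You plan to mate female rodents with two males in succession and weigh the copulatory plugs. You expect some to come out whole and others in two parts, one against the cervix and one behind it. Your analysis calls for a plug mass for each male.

Position can mislead. In bank voles, first-male material that stays through the second ejaculation produces a mixed plug. If it splits, the cervical part contains both males' protein and the rear part only the second's, the deposits having presumably bonded and then parted away from their boundary. Assigning one part to each male gives the first some of his rival's material. Whole plugs can also be mixed.

With single ejaculations, consecutive matings and immediate collection, expect about one bank vole plug in four to be mixed and the others to be purely second-male. Check origin before extending this to another species or timetable. One serviceable procedure follows.

1. Feed one male a diet with half its lysine carbon-13 labelled for at least 40 days. Give his rival the matching unlabelled diet, and confirm full labelling in single matings.
2. Digest both ends of every plug or part with trypsin. By mass spectrometry, measure heavy (H) and light (L) signals for an abundant plug peptide containing one lysine.
3. Calculate the labelled male's share as H / [0.5(H + L)], and compare other peptides. This describes the sampled protein and cannot apportion the whole plug's mass.
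4. Assign single-origin plugs directly. For mixed plugs, enter both males' masses as missing, report the count, and keep them in retention analyses.
5. Estimate plug size separately, from single matings after at least seven days' rest, or from seminal vesicle mass once you have shown that it predicts plug mass in your animals. Neither reconstructs contributions to a mixed plug.

If your males are unlabelled, start by analysing the data twice, with split plugs assigned by position and with them removed. This screen is of uncertain value and overlooks whole mixed plugs, so list the exclusions and describe retention as unconfirmed. If the answers differ, move to single matings or labelled males.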